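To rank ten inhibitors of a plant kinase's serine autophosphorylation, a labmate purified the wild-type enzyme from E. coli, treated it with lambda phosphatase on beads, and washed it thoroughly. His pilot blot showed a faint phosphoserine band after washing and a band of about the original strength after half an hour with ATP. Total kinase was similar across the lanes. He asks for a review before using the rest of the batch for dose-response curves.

Phosphatase-treated enzyme is unsuitable when a site can be autophosphorylated only during folding. Ser97 of DYRK1A behaves that way, and a responsive preparation is obtained by expressing a Y319E or Y319D mutant at about 6 °C. In this pilot, however, the mature plant kinase put its phosphate back as soon as it had ATP. The folded enzyme evidently performs the reaction, so he should proceed with the batch he has.

He should first run a short time course and choose a point at which the signal is still rising steadily, since half an hour may already be on the plateau. He can then preincubate equal portions with a dilution series of each inhibitor, keeping DMSO constant, and start every reaction with the same ATP concentration.

Each blot needs vehicle and no-ATP lanes, along with a measurement of total kinase. Relative activity is (compound signal − no-ATP signal)/(vehicle signal − no-ATP signal). Four-parameter logistic fits to independent repeats will give the ranking, which he should report with the ATP concentration used.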